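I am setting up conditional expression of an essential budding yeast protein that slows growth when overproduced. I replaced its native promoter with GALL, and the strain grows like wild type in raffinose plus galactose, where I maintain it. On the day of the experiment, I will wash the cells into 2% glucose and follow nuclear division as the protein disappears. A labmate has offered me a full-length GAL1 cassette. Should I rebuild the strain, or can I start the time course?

Your off state is in glucose, and that makes GALL suitable. The promoter causes trouble when it must stay silent in raffinose alone, where it leaks more than GAL1, probably because its truncation weakens Gal80 repression. Your raffinose medium contains galactose and is meant to keep the gene on. Once you switch to glucose, Mig1 helps shut it off.

Keep the strain. Its modest expression already supports normal growth, whereas GAL1 could overproduce the protein and leave more to clear.

Grow the cells to early log phase, take a starting sample, and split the culture. Wash half into glucose and half into fresh maintenance medium. Put a strain with the native promoter through the same switch to reveal effects of the sugar itself. Sample hourly for immunoblotting and nuclear staining, diluting as needed to keep the cultures in log phase with ample sugar.

Existing protein must decay or be diluted after transcription stops, so interpret the division phenotype against the measured protein level. You can start the time course now.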